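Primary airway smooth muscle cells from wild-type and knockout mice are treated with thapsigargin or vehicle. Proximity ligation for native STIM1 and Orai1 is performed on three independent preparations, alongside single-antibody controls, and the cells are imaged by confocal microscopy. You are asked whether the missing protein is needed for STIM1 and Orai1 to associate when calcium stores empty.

**1. Why might dots per cell give the wrong answer?**

Emptying the stores concentrates both proteins at ER-plasma membrane junctions. Dots can then expand without increasing in number, so a steady count does not establish steady association. Merging of nearby amplification products is one untested explanation.

**2. What should you measure?**

Obtain count, total area and integrated intensity for each cell with Fiji's Analyze Particles, and divide total area by count for mean dot area. Use equally amplified samples, subtract background and set one threshold per experiment from the single-antibody controls. Avoid watershed, circularity filters and tight maximum sizes, which would break up or remove large dots.

**3. Which measure should decide the question?**

Find out from your own controls, because counts rise in some laboratories and not in others, and nobody has established why. Before looking at the knockout, select the measure that most reliably distinguishes treated from vehicle wild-type cells. Then compare its thapsigargin-induced change between genotypes across preparations, and check the conclusion against calcium entry.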